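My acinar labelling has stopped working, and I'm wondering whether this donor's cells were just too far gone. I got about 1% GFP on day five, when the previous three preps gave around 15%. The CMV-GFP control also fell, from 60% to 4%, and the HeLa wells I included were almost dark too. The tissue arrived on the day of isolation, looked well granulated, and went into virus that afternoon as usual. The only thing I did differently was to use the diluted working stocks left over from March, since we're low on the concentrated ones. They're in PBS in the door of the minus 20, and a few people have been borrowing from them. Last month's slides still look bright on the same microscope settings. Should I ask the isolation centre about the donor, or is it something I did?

It's almost certainly the working stocks. The HeLa wells failed too, which the donor can't explain, and your old slides clear the microscope. Dilute virus in PBS loses infectivity quickly at minus 20, especially with repeated thawing, so there's no need to contact the centre.

- To confirm, compare the March stock with freshly diluted concentrate on HeLa at matched nominal doses, and read GFP at 48 hours. If both fail, retitre or replace the concentrate.
- If the acinar cultures still look healthy, try fresh virus now, though an acinar promoter may label poorly this late.
- Store concentrate at minus 80 in single-use aliquots with 10% glycerol, in your own box, and dilute on the day.

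Since you're running low, arrange a new batch before the next donor.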